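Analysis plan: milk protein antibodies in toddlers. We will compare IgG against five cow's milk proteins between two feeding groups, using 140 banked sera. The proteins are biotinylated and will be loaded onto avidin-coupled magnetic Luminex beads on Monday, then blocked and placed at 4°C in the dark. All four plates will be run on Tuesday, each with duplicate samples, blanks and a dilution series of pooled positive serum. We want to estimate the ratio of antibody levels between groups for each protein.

Bead storage needs special handling when one preparation supplies plates over weeks or months. During that time in the refrigerator, less stable antigens, particularly biotinylated ones on avidin, can give rising or falling signals. Such projects call for single-use aliquots frozen at −80°C straight after preparation. Here every plate is read the day after loading, so that drift has no time to separate one plate from another. The beads will stay refrigerated overnight, and the analysis will be conventional.

1. Randomize sera across plates, balancing the feeding groups.
2. Accept readings based on at least 30 beads per region.
3. Subtract the blank from each median fluorescence intensity, and check that duplicates agree.
4. Fit a logistic standard curve for each protein on each plate, and convert readings to relative antibody units. Flag values outside the quantifiable range.
5. Average the duplicates and regress log antibody level on feeding group, with plate as a covariate.
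6. Report geometric mean ratios with 95% confidence intervals, applying Holm's correction to the five tests.

The model needs no term for bead age.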